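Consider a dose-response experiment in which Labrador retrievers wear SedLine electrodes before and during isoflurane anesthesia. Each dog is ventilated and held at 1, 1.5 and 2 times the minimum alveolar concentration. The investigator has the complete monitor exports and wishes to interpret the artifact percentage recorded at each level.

Read the raw trace, suppression ratio and muscle activity before inferring depth or rejecting data. Heavy suppression is sometimes flagged as artifact without movement, so automatic rejection can remove the deepest periods. It can also pass almost unflagged. A nearly flat trace with little muscle activity and acceptable impedance suggests suppression, whatever the artifact reading.

For unknown reasons, average artifact at peak suppression may fall below awake values under isoflurane or propofol but rise well above them under sevoflurane. Evidence is limited, so confirm the pattern in pilot recordings.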